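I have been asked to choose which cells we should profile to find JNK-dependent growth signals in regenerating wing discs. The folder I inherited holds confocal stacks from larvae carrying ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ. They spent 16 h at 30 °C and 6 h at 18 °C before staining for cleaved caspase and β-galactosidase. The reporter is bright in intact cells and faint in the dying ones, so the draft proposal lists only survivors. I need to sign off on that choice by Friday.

A transcriptional reporter comes up hours after caspase activation and is depleted late in apoptosis. These discs were fixed 22 h after induction began, so the dying cells could have activated JNK and since lost the label. If I approve the draft, I may exclude a source of the very signals we want.

I need discs caught earlier, even at the cost of less killing. I will raise larvae at 18 °C, give them 6 h at 30 °C, and dissect after another 6 h at 18 °C. That should reveal puc-lacZ in dying cells as well as survivors. For comparison, I will fix some at the end of the pulse, when I expect little induction, and shift larvae lacking hid identically.

These hours are only a qualitative guide. If I see caspase with baseline reporter, I will extend recovery. If I see heavy death with only survivors labeled, I will shorten the pulse.

I also want GFP marking the driver domain, since survivors inside it could be responding to their own Hid. The profiling list waits for those images.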